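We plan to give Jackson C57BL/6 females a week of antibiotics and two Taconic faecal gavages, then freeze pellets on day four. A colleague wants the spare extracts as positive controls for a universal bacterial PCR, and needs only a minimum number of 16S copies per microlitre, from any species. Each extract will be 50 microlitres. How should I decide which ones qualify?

Measuring abundance after a transfer raises a familiar worry, that a sign of presence will be taken for a finished process. Cytomegalovirus, for example, can bind cells normally on ice under an inhibitor that reduces its retention in the warm. In your mice, load rebounds even without transfer, while donor composition takes about a week by gavage, against a day by co-housing. Between some colonies, gavage fails in one direction altogether.

Your day-four communities will therefore probably be incomplete. But that misleads only if the conclusion concerns whose bacteria they are, and your colleague accepts any species. Native and donor copies serve equally well.

Keep your gavage schedule, run ordinary total 16S qPCR with a standard curve and extraction blanks, and hand over the extracts that exceed the minimum.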